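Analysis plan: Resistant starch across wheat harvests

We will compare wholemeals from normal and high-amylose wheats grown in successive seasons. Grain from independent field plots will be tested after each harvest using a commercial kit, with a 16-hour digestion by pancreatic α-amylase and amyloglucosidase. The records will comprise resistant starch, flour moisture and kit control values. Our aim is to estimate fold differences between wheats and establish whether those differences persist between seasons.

The natural first analysis would pool every run with acceptable controls and close replicates. We will not rely on those checks, because a different α-amylase lot of equal labelled activity can double a wholemeal result with little effect on kit controls or purified starch. The shift also varies among flours, so it need not cancel in a ratio.

1. We will record the enzyme's own lot number, reserve enough for all harvests and retain every sample. Values from unidentified lots will be excluded from direct comparisons.
2. Identically milled flours will be assayed side by side with that lot, using at least three biological replicates and a dry-weight basis.
3. Every run will contain kit controls and stored aliquots of normal and high-amylose reference wholemeals.
4. Every fold difference intended for publication will be measured again with a second lot. This is the decisive check, since one lot can separate two wheats that another makes look alike. Where lots disagree, we will present both and restrict conclusions to their common ground.
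5. Before any replacement of the working lot, old and new will be tested on identical flours over several runs, with other reagents fixed. For each flour and run, we will calculate d = ln(new result / old result). The lot factor is exp(mean d), with 95% limits exp(mean d ± t × s/√n). Here s is the standard deviation of d, n counts runs, and t has n − 1 degrees of freedom.
6. A common correction will be allowed only if factors agree across flours. Otherwise, or if the old lot is exhausted, retained samples will be reassayed together.
7. We will investigate discrepancies by testing starch purified from the same grain with both lots. Agreement for starch alone would implicate the flour matrix, but starch values will not replace flour values.

Existing evidence does not establish how often such shifts occur, how large they can become, or which lot is accurate.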